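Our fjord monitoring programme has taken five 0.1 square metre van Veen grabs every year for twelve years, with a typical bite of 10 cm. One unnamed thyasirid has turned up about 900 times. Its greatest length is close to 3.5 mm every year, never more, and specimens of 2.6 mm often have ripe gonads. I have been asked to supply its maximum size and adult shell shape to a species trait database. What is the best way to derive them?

The natural first move is to pool the years, take the greatest length and average the shape of the ripe shells. That describes what your grab catches. Twelve years of the same shallow bite can miss the same animals twelve times, and a ripe bivalve may still have considerable growth and reshaping ahead of it. I would do this instead.

First, make a table of lengths with gear, bite depth, depth sieved and area, adding any other collections from the fjord.

Second, and above all, examine samples that removed a lot of sediment from well below 10 cm. Ask museums for trawl or heavy dredge hauls that came up laden with mud, or arrange a deep-cutting haul. Sieve the lower layers of any long cores separately. Reopen lots of larger thyasirids assigned to other species. Another year of grabs would tell you far less.

Third, quantify the gap. Zero large animals in area A implies a 95% upper density of roughly 3/A. Your sixty grabs total 6 square metres, so one large animal per 2 square metres remains plausible. A patchy population could be denser, and deeper sediment is unassessed.

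Fourth, order the shells by length and graph their proportions. If angularity, sulcus, lunule or sculpture is still developing at 3.5 mm, do not enter that shape as final.

Fifth, test any big candidates against your specimens with DNA or prodissoconch size and sculpture, as they may look quite different.

Finally, enter 3.5 mm as the observed maximum and 2.6 mm as a ripe size. Unless you obtain the deeper material, attach this note: "Grab samples only. Larger individuals may have been missed, and full-grown dimensions and shape are unverified."

Only scattered field observations underlie this caution, and they establish neither a cause nor a multiplier. If deep, large hauls also end near 3.5 mm, you have good grounds for calling the species small.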